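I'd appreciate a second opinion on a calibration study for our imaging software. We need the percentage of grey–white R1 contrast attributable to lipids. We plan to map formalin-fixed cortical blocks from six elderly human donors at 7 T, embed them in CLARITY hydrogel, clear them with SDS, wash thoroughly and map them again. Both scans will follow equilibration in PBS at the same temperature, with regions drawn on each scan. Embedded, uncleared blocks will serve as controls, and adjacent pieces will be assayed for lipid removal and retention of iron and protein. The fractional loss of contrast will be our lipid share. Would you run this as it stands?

What must hold for lost contrast to equal the lipid share? Clearing must remove lipid while leaving the other contributions to R1 unchanged.

Could fixative or temperature confuse things? Matched PBS equilibration and temperature make that risk small. The embedded controls cover the hydrogel itself. Iron loss matters in elderly cortex at 7 T, but the assays should reveal it, along with protein loss and incomplete clearing.

What else changes? The size of the block does. Tissue in CLARITY hydrogel commonly swells during SDS clearing and can stay swollen in PBS. R1 above the buffer value scales roughly with the concentration of macromolecules and iron. Extra water therefore shrinks the remaining contrast even if all the protein and iron stay put. Grey and white matter may also swell unequally.

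Would the design catch this? I doubt it. Uncleared controls will not undergo the same expansion. Redrawing regions follows the anatomy but does not undo dilution. Assays per piece or per dry mass would miss the added water.

Is the error large enough to matter? Suppose lipids explain half the contrast and each dimension grows by a fifth. Volume rises about 1.7 times, so the remaining half falls to about 29 percent. You would report a lipid share of 71 percent. The error would be smaller if almost no contrast survived, but I cannot assume that beforehand.

So I would not run it unchanged. I think swelling is likely to inflate the estimate, though I am unsure by how much. Measure grey and white matter volume changes separately from the paired scans. Multiply each cleared tissue's R1 excess over PBS by its volume ratio before calculating contrast. Then report the result as an approximate lipid dependent share in fixed tissue, since removing membranes also changes how water interacts with what remains.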